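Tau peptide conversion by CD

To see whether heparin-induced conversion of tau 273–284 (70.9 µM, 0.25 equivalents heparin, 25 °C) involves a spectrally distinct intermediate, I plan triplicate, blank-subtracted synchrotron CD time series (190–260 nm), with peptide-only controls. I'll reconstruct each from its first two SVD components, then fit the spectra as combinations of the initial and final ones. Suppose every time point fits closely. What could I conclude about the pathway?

A two-state conversion predicts that each spectrum is a weighted average of the initial and final spectra. Could keeping only two SVD components erase departures from that? Here it could, because the reconstruction puts every spectrum in one plane, and the reconstructed endpoints span that same plane. With free coefficients, a close fit is guaranteed. An intermediate's distinctive signal would be discarded with the higher components or absorbed into the two retained, and triplicates and peptide-only controls would not expose this. Requiring the fractions to sum to one gives a partial test, but cannot recover what was removed.

Instead, fit the unreconstructed, blank-subtracted spectra with non-negative fractions summing to one. Look for residuals, or a third SVD component, that rise and fall reproducibly above the noise. If none appear, the data support an apparently two-state conversion, although a scarce, brief or spectrally similar intermediate could escape detection.

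As planned, the close fits would not tell you whether the pathway includes an intermediate.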